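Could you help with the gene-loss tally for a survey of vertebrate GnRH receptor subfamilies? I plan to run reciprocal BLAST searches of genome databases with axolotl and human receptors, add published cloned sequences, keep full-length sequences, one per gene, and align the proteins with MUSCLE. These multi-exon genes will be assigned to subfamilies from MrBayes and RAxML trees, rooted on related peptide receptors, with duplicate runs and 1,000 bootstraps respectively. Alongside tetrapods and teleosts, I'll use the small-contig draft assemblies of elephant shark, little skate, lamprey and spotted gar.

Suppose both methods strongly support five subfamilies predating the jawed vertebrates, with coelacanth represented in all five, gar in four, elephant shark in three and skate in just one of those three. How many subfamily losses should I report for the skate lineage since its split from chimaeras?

Subtraction suggests two losses, since elephant shark retains three subfamilies and skate shows one. The two missing from both would not count as skate-specific. That arithmetic, however, requires a gene's absence from the alignment to mean absence from the genome.

The full-length filter removes poor sequences, but it also selects for assembly continuity. A receptor's roughly 1 kb of coding sequence is spread over exons that can span several to tens of kilobases. If contigs are only a few kilobases long, most such genes will be split, found by BLAST as fragments and then discarded. Even with an illustrative 50% chance of recovering each gene intact, finding at most one of three would happen half the time. Recovery from a fragmented skate draft could be much worse, and published clones only rescue genes that someone has studied. This is easily enough to explain both apparent losses.

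Misassignment is a smaller concern given strong agreement between the trees, but their support says nothing about excluded sequences.

No skate losses should be reported as established. Score one subfamily as present and two as unresolved, with fragmentation the likelier explanation. Search the contigs and raw reads by TBLASTN with individual elephant shark exons, and place the fragments on the full-length reference tree. A confidently assigned exon shows that the locus survives, although it could be a pseudogene. Claim a loss only with a disabled copy or a gap-free syntenic region lacking the gene, and apply the same standard to the other drafts.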